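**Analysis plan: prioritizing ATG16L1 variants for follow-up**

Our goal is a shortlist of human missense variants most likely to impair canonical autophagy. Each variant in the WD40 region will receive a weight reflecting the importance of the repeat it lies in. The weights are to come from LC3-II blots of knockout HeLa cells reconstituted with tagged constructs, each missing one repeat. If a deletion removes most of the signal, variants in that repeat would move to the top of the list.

Assign no weight from a repeat deletion until it has been compared with a deletion of the whole domain. In this cell system, single-repeat deletions essentially abolish canonical LC3 lipidation, whereas the protein without any WD40 domain supports it. The partial propeller may misfold or obstruct FIP200 binding. Weights taken directly from the blots would therefore promote variants on the strength of a requirement that has not been shown.

1. **Lines.** We will stably express every repeat mutant, full-length ATG16L1 and the whole-domain deletion, and carry parental and knockout cells throughout.

2. **Local check.** Because results differ between labs, we will blot ATG16L1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin, comparing each mutant with full-length and knockout lines.

3. **Kinetics.** Whole-domain deletion delays induced autophagy by hours, so one endpoint cannot define normal function. We will follow LC3-II and p62 at 0, 1, 3, 6, 9 and 12 hours in EBSS. Basal flux will be assessed with 0.5 μM bafilomycin for 3 hours.

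4. **Basal turnover.** The same deletion lowers long-lived protein degradation to roughly the knockout level. After 30 minutes without methionine, cells will receive 50 μM azidohomoalanine for 18 hours in methionine-free medium with 10% dialyzed FBS. We will chase in 10× methionine for 2 hours and then another 12, fix, permeabilize, and click-label with 50 μM TAMRA alkyne for 2 hours. Untreated lines will be compared by flow cytometry in three independent experiments.

5. **Scoring.** A construct will count as fully functional only if both its kinetics and its turnover match full-length protein.

We expect inactive repeat mutants alongside a domain deletion that lipidates late. Given that result, we will drop the repeat weights and rank candidate variants by testing each substitution in full-length ATG16L1 through steps 3 and 4.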